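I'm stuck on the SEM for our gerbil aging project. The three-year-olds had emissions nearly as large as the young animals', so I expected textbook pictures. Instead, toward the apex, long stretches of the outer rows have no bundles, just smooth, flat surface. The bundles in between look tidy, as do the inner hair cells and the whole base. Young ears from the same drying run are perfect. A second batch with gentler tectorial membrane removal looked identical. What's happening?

This is most likely real, age-related outer hair cell loss, which good emissions do not rule out. Quiet-aged gerbils typically lose these cells mainly at the apex, and supporting cells seal the gaps with smooth scars. Emissions mostly reflect the region near f2, and usual test frequencies sample well basal to the apex. In aging mice, they can stay nearly youthful even with extensive loss at the f2 place, perhaps sustained by survivors or more basal cells. Whether that holds in gerbils is uncertain.

Preparation damage is unlikely given your young controls and second batch, and it would usually leave stubs, tears or cracks. The remaining alternative is that some cells have survived without bundles. I would check in this order:

- Reimage your existing stubs at about 5,000x. Supporting cell junctions meeting where a hair cell belongs indicate a scar, whereas a bald cell retains its rounded cuticular plate.
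- If that is ambiguous, stain whole mounts from spare ears with myosin VIIa, phalloidin and DAPI. Missing cell bodies and outer hair cell nuclei beneath the scars confirm loss.
- Place the gaps on a gerbil frequency map and compare them with your f2 range. If they overlap, retest remaining animals with primaries around 40 to 50 dB SPL, since loud tones can hide patchy loss. Low-frequency tone ABRs help where emissions are too noisy. Trust confirmed scars even if both tests look normal.

Keep your protocol, and count loss by row against distance from the apex, reporting it separately from the emissions. Take overlapping low-magnification images first so that you can locate every field.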